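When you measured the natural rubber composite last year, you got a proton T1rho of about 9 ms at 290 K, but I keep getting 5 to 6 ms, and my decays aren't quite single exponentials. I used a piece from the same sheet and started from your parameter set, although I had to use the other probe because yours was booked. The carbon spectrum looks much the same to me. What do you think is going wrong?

I'd suspect the spin-lock field first, because the same power setting gives a different field in another probe, and a weaker lock usually shortens T1rho. The carbon spectrum would hardly show it.

- Measure the proton nutation frequency on the rubber at the spin-lock power, then match the field intended in my parameter set. Recalibrate the 90° pulse, stay on resonance and use the same spinning speed, keeping the lock well away from once or twice that speed.
- The real temperature may differ between probes. Rubber at 290 K is on the warm side of its T1rho minimum, so a colder sample relaxes faster. Check with KBr or lead nitrate at your speed and flows.
- Probe background or an uneven RF field could bend the decay. Run an empty rotor if you detect protons directly, and keep the sample in the middle third.

The quickest test is to recalibrate the pulses and rerun, then repeat 10 K warmer to see how much temperature matters. Also fit both years' raw data over the same lock times, since rubber bound to filler often adds a fast component that a single exponential hides.

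If the gap survives, try your piece in my probe. Only if it's still short there would I blame ageing, and then I'd cut a fresh piece from the sheet's interior.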